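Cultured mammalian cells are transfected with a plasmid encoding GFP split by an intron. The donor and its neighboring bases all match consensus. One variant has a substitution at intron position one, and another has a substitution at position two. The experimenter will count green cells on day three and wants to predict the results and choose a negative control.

In overexpressed reporters with consensus flanks, fluorescence survives a single donor substitution.

Question 1: What should the variants show?

Answer: Both should give substantial positive populations, possibly near the parent's, though not necessarily as bright.

Question 2: Why does experience with natural genes mislead here?

Answer: Strong flanks probably preserve U1 binding, and plentiful plasmid makes imperfect splicing sufficient.

Question 3: What makes a dark control?

Answer: Mutate both donor bases, or one plus a flank. The evidence covers only one intron, so verify darkness against cells given just a transfection marker.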